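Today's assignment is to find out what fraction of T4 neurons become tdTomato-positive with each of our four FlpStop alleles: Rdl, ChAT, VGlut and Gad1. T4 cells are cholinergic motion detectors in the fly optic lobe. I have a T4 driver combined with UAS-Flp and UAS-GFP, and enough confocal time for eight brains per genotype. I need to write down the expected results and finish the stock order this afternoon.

I cannot expect one figure for all four. Even with its own UAS, tdTomato can stay dark, apparently where its host gene is silent. I predict mostly red cells for ChAT and for Rdl, a receptor T4 expresses, but few or none for Gad1 and VGlut.

That extrapolates from thin evidence, so I am ordering nSyb-GAL4 to test both with Flp. If they label neurons with that driver, and ChAT labels T4, I will keep the stocks and record any zeros as real labelling results. Inversion in those dark cells will remain unknown.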